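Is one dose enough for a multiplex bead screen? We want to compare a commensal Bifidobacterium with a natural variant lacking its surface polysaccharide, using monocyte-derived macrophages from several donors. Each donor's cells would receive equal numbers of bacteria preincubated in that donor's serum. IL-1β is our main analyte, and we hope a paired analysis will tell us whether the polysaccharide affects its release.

Pairing handles donor variation, but equal doses may leave different numbers of bacteria inside the cells. THP-1 macrophages ingest a Group A Streptococcus mutant without streptolysin O more readily than its parent, and serum coating increases that uptake while drawing their IL-1β outputs together. That is a reason to check your pair.

For every donor, run both strains coated and uncoated. Save supernatants for the beads. In companion wells, kill external bacteria, wash, lyse and plate anaerobically, both early and at harvest.

Should counts differ, resist dividing cytokine by colonies. Release need not follow ingestion: in LPS-primed mouse macrophages, preventing uptake of unopsonized Group A Streptococcus leaves IL-1β unchanged. Instead, repeat all four conditions with cytochalasin D or vehicle, confirming that entry is blocked for each strain. Falling IL-1β makes uptake a plausible contributor, whereas steady IL-1β gives you no grounds to credit it. You can also adjust doses until intracellular counts agree, though external exposure will then differ.

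Pilot the four conditions with colony counts before committing your bead plates.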